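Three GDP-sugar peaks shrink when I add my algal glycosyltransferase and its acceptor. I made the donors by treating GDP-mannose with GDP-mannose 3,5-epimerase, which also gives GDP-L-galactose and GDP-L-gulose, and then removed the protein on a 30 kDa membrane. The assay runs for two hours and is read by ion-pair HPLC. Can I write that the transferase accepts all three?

Put fresh GDP-mannose into your filtrate, omit the transferase, and see whether it epimerises within two hours. Without that addition, the mixture sits at equilibrium and hides any activity. Epimerase can survive filtration and funnel all three donors into the one your enzyme uses.

If you find activity, eliminate it by other means and check again. Then identify the transfer products, expecting one per accepted donor, and try untreated GDP-mannose alone. Claim only donors whose products appear without interconversion. Your present traces support, at most, "at least one is accepted".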